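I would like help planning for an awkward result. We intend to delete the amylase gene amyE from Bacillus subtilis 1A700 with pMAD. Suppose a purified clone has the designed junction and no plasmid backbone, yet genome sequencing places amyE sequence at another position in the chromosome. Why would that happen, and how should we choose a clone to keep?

Nobody knows why. Deletion by integration and excision can leave a copy elsewhere, but the evidence is a passing observation in your very system, with no established frequency. Junction and backbone tests miss it because neither looks for the gene itself.

Set that clone aside. Screen the others, first trying PCR with both primers inside the deleted region, alongside parental DNA, a water blank and an unrelated locus from each clone. Restreak positives, retest fresh DNA and reject persistent ones. Keep a clone with the correct junction, no vector and no internal band while the controls work.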